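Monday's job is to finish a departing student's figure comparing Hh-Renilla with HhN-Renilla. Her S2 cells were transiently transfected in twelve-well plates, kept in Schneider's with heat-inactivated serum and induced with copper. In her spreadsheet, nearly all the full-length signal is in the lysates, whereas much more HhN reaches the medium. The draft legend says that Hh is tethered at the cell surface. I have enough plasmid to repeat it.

I can't claim tethering yet. These cells make no cholesterol, and serum may not provide enough for overexpressed Hh to cleave itself. Precursor stranded inside would also give bright lysates.

I'll feed both transfections water-dispersible cholesterol, using 4 µL of 250× stock per mL, for five days before induction and throughout expression. Alongside unsupplemented wells, I'll measure medium/lysate activity and blot for the cleaved fraction. If both rise for Hh while HhN secretion doesn't, inadequate cholesterol modification explains part of her gap. Any remainder could still reflect different trafficking.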